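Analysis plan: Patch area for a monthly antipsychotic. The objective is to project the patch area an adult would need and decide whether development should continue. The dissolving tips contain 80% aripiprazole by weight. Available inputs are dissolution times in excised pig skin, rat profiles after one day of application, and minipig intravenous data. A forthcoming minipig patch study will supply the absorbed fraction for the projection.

Area will be projected only after wear time is established in living minipigs. Poorly soluble, highly loaded tips can remain attached there for days, so one-day removal could inflate the required area tenfold or more.

Arms will cover 24, 48 and 72 hours. We will use the earliest tolerated duration showing tip loss, levelled residual drug and exposure after removal. Its absorbed fraction, F, is the dose-normalised ratio of patch to intravenous plasma curve areas. Patch area equals required absorbed dose / (F × load per cm²). This remains provisional because human skin may behave differently.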